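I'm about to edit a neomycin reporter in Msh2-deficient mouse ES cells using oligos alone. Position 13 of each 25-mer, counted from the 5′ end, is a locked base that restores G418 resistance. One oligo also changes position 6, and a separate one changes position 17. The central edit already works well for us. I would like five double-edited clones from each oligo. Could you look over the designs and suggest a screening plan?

The position 6 oligo needs the most attention. As drawn, it will probably give mainly single edits, because an endonuclease seems to remove the first six to eight nucleotides once the oligo has annealed.

1. Keep base 6 as DNA and specify phosphorothioate at 6–7, 7–8 and 8–9, with phosphodiesters elsewhere. Start exactly there. Moving the block towards the centre leaves a place to cut your change off, while putting it at the terminus does nothing for internal cuts.
2. In the other oligo, make base 17 a locked nucleic acid. The 3′ arm appears to face exonucleases before annealing. Do not add locked bases further out, as they can sharply reduce editing.
3. Transfect each design beside its unprotected version, plating generously. Compare resistant colonies per cell multiplied by the fraction with both changes.
4. Sequence about ten colonies per design and keep spares. That gives a 95% chance of five clones if retention is 70%. If it is nearer half, sequence about sixteen to eighteen.

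The 5′ rule rests on position 5 at one reporter, so let your pilot establish the rate for position 6.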